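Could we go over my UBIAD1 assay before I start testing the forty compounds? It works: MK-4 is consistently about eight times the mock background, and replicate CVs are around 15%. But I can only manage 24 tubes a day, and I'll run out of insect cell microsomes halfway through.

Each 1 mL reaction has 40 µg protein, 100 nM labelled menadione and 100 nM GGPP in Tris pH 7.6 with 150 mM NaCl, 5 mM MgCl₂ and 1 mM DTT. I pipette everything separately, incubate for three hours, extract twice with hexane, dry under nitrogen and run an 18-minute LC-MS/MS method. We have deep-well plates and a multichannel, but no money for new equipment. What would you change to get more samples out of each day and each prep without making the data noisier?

I would scale down to 250 µL reactions in your deep-well plates, keeping all concentrations the same at first. At 10 µg protein per well, you get four times as many reactions from the remaining microsomes, enough for the screen with repeats. Preserve the signal by reconstituting in less solvent and injecting a larger share, checking that strongly inhibited wells would still be quantifiable.

Replace the separate additions with two mixes, which should also improve your CVs. Dispense 200 µL of microsomes in buffer onto the compounds, preincubate for ten minutes, and start with 50 µL of substrates. Make that substrate mix just before use and without magnesium, since GGPP is easily lost from solution. Keep the microsomes suspended, match DMSO at 1% or less, and seal the plate.

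Stop with 250 µL ethanol containing internal standard, extract once with 750 µL hexane, and transfer a fixed 500 µL using pre-wetted tips. The internal standard corrects for the lower recovery. Work in dim light and run a plate blank for extractables. If drying becomes the bottleneck, try precipitating with three volumes of acetonitrile and injecting the supernatant, provided you have sensitivity to spare.

At 18 minutes, 96 injections take 29 hours, so shorten the LC method too. Try 95 to 100% methanol with your usual additive on your existing reversed-phase column, aiming for six to eight minutes, and check for ion suppression and carryover.

Before committing, compare six wells with six of your current tubes, plus mocks. On the same plate, try 0, 0.1 and 1 mM MgCl₂ against your 5 mM. Added magnesium helps UBIAD1 microsomes use shorter donors but can suppress MK-4 formation from GGPP, so omitting it may let you use less protein. Preparations differ, so check before dropping it. Also try pH 8.5, 1 µM GGPP and a 90-minute incubation separately. The first two may raise the signal enough to save more protein or time, though extra GGPP can mask competitive inhibitors. Keep only changes that hold your eightfold window and 15% CV.

Pool your microsomes, then screen all forty compounds at 10 µM in duplicate on one plate, with eight vehicle and eight mock wells spread across it. Repeat on another day, and save dose-response curves for the hits.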